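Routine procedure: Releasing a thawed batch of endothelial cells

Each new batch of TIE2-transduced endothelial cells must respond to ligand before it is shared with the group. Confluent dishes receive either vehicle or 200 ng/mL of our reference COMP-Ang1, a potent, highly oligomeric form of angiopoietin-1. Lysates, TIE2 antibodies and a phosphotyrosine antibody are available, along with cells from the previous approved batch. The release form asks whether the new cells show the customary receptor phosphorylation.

Use the ordinary blot. Lysates can conceal activation when a weak or poorly oligomerized ligand stimulates only a small pool of junctional TIE2, and such ligands call for imaging. COMP-Ang1 is a strong, multimeric agonist whose effect is readily seen in bulk, so that concern does not arise here.

1. Treat new and approved cells side by side for the same time, so the approved batch verifies the ligand aliquot.
2. Harvest in cold buffer containing phosphatase and protease inhibitors, because phosphotyrosine is quickly lost after lysis.
3. Pull down TIE2 from matched protein inputs to make the batches comparable.
4. Detect phosphotyrosine and total TIE2 without saturation, since overexposure hides differences.
5. Divide the background-corrected phosphotyrosine band by the total TIE2 band to account for recovery, then compare each batch with its own vehicle.
6. Repeat on independent cultures to exclude a handling error.

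Release the cells if their response is consistently comparable to the approved batch. If only the new cells fail, check their TIE2 expression. If both fail, check the ligand and detection reagents.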